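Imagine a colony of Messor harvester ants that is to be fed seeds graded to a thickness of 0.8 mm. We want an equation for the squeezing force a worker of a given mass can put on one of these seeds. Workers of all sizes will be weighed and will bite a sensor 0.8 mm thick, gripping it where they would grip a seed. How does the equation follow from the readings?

A worker of mass m holding an object of thickness d opens her mandibles to an angle θ(m, d). Her force is

F(m, d) = P(m)·f(θ(m, d), m),

where P is her peak force and f is the fraction available at that angle.

If we wanted P, we would have to divide by f. Since θ varies with size, the resulting exponent could depend on whether we gave all workers the same optimum angle, and we would need to compare the alternatives.

Here the target is force on a seed, F(m, 0.8 mm). The sensor has the same thickness and is held at the same place, so it also gives F(m, 0.8 mm). The factor f is identical in the target and the measurement, wherever the optimum lies. Dividing it out would overstate what any worker biting away from her optimum can do to a seed.

We therefore take the calibrated forces, adjusted for sensor alignment and leverage, and fit log F = log a + b·log m. We leave angle uncorrected and use F = a·m^b for these seeds.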